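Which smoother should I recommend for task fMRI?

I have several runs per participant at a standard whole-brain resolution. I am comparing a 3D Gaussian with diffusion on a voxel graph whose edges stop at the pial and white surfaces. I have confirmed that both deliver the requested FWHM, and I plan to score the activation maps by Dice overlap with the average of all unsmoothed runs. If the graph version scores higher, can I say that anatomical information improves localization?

Comparing at equal FWHM is customary, but even a verified width only tells you how far signal spreads along available connections. Your graph has lost connections, so it pools fewer voxels, particularly if they are about as wide as cortex is thick. It could win just by staying closer to the raw data. Including the tested run in your unsmoothed reference probably rewards that further.

I would do this instead:

1. Build the reference from other runs.
2. Score no smoothing, then both methods at 3, 6, 9 and 12 mm.
3. Feed many unit-variance white noise images through each participant's actual processing, interpolation included. One over a voxel's variance across images is N, the effective number of voxels pooled.
4. Most importantly, add narrower Gaussians that reproduce the graph's median N in gray matter. This match is theoretical and approximate, so compare your real residual variances too.
5. Plot Dice against N.

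If both methods trace one curve, the amount of averaging is explanation enough. A higher graph curve supports your claim. If no smoothing tops both, write that the winner degraded agreement less.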